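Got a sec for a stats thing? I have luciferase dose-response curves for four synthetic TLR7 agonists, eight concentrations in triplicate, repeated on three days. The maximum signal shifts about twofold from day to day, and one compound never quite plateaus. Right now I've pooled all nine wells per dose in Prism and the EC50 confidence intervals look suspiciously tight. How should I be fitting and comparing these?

Fit each day separately and treat your sample size as three. Pooling treats nine wells as independent experiments, which is why you can't trust those intervals.

Subtract each day's vehicle background and express responses as a percentage of one reference agonist's fitted maximum from that day, ideally on the same plate. Don't scale each compound to its own maximum, since that erases efficacy differences. Fit a four-parameter logistic curve for each compound and day, sharing the bottom within a day if appropriate.

Put the logEC50 values into a new table with days as rows, then run repeated measures one-way ANOVA with Tukey's comparisons, or Dunnett's against your reference. Report geometric mean EC50s and potency ratios with 95% intervals, and show all three points. Expect wider intervals.

For the compound that doesn't plateau, the top and EC50 are poorly determined. Extend the range if solubility and viability allow. Fix its top to the reference only if you have good reason to believe it is a full agonist. Otherwise, report its EC50 as approximate or as a lower bound, and compare all four by the concentration reaching a common response, such as 30% of the reference maximum. If you need more precision, extra days will help more than extra wells.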